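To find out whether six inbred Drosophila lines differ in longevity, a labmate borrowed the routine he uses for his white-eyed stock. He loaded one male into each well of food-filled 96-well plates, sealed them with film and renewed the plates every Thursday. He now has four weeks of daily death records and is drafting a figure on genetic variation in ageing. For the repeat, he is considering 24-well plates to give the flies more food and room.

The figure should wait, because a routine that suits one stock can fail in another. Over a week, water beads and pools inside a sealed well, and this, more than drying food, appears to cause early deaths. Lines that tolerate it poorly will look as though they age quickly.

For the repeat, he should keep the 96-well format and move all six lines to new plates every 2–3 days. That improves survival in sensitive strains. The 24-well plates would bring no such benefit and might make things worse as the flies get old. If time is short, he should cut the number of plates and keep the schedule.

Meanwhile, he can group his existing records by days since transfer and divide each day's deaths by the flies alive when that day began. Mortality that builds toward Thursday and then eases, week after week, would implicate the plates. So would line differences that shrink in the repeat. Condensation remains a probable explanation only, and frequent changes may not recover normal lifespan, so I would include conventional vials for reference.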